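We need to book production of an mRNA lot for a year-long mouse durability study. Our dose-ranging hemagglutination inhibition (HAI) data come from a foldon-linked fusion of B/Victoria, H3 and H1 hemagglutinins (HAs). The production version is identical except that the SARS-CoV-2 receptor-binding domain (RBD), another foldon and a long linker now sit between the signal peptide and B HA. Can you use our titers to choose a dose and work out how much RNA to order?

A quick estimate from those titers could leave you with a whole lot that underperforms against influenza B. Your data describe a chain led by B HA. Putting RBD ahead of it can reduce B responses, and H3 responses too, despite the foldon and linker. The evidence is too sparse to supply a correction factor, so settle the construct before the quantity.

First, move RBD to the C-terminus, giving signal peptide, B, H3, H1, RBD. Retain the foldons between antigens and confirm full-length secretion.

Next, make a pilot batch and test it beside the original fusion at your provisional dose. For each strain, take d as the new mean log2 HAI titer minus the original's. The retained response is 2^d, and transforming the confidence limits of d in the same way gives its interval. Decide beforehand how much loss is acceptable.

If all three strains pass and RBD antibodies are adequate, order that dose multiplied by the number of mice and injections per mouse, plus allowances for formulation losses and testing. Otherwise, pilot the original fusion mixed with an equal mass of separate RBD mRNA.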